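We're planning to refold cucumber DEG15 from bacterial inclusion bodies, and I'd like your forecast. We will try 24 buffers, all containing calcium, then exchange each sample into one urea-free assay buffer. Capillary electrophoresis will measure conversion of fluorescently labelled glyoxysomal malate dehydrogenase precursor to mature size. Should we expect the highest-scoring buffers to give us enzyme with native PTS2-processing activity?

Carry-over of denaturant often spoils such screens, but your exchange into a common buffer removes it. I'd look instead at how low the bar is for a hit. A screen rewards everything able to generate its signal, and when the task is easy, partly functional molecules can score as well as fully functional ones.

Removing this particular presequence is very easy. The junction gives way to an unrelated cysteine endopeptidase, and to DEG15 that acts merely as a general protease. Soluble bacterial DEG15 can behave that way, possibly through incomplete folding. Refolded cucumber enzyme might differ, but I suspect that any hits will mostly reflect recovery of general proteolysis. You could declare the protein native, and even discard a better buffer for scoring lower.

The mature malate dehydrogenase peak cannot certify native PTS2 processing, so use it only to find samples containing active protease. Retest all of those, while fresh, on thiolase and glyoxysomal citrate synthase precursors. Use 10 µL each of enzyme and substrate at 30°C, for three hours and overnight, setting 2 mM calcium with calmodulin against 2.5 mM EDTA/EGTA. Plant-derived dimer, if available, should show whether the substrates are cleavable under these still unproven conditions. Allow for finding no winner, since calcium and calmodulin need not rescue bacterial enzyme. Scale up a buffer only if both precursors give discrete mature-sized peaks that are lacking in buffer-only and inactive-enzyme runs.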